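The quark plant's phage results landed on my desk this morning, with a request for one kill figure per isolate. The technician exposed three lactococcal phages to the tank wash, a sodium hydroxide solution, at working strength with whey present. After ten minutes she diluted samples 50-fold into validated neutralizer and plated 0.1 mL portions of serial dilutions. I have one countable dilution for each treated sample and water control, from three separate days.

Normally I would turn each countable plate into a titer and take the log ratio of control to treated. The weakness is that a plaque can come from one phage or from a whole cluster, so an agent that clusters live particles earns credit for kill it never achieved. That worry belongs chiefly to PHMB sanitizers, or to any product whose titers jump around between times and dilutions.

Our wash is sodium hydroxide. Caustic damages phage particles and gives orderly survival curves, and there is no biguanide in the test. So the usual calculation stands, and the plates I have are enough.

Each titer is plaques × 50 ÷ (0.1 × dilution), with the dilution written as a fraction. I will work out log₁₀(control ÷ treated) for each day, then send the mean and standard deviation as inactivation at ten minutes. The three isolates stay on separate rows, because related phages can differ widely. Whether the wash meets four logs will depend on the hardiest of them.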